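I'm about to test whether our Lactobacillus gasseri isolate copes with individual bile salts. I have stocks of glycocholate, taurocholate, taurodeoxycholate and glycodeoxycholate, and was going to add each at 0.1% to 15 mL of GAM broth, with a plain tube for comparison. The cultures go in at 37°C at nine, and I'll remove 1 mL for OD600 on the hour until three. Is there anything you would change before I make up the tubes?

Halve the glycodeoxycholate to 0.05%, which should keep that culture pipettable until three. With 0.1%, GAM can look normal at nine and then stiffen until you cannot draw a representative sample. Leave the other three at 0.1%. Taurodeoxycholate is built on the same core, but it stays workable at that level.

This advice rests on little evidence, so do a six-hour dry run with your medium batch, both sterile and inoculated. Tip and pipette every tube hourly. If one thickens, reject its readings and try again with less bile salt.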